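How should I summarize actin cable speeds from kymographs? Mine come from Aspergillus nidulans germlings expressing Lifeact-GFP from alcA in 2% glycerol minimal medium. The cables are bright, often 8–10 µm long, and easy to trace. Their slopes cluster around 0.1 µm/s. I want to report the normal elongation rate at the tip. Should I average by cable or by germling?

Long, slow cables like these arise when Lifeact stabilizes the actin it labels. Derepression of alcA on glycerol is enough to cut elongation roughly sixfold, so neither average would give the normal rate.

Regrow overnight at 28°C in minimal medium with 2% threonine and 0.01% glucose, and record in that medium. The trace of repressor holds induced expression below the glycerol level while leaving cables visible. Look for lengths of 2–5 µm and speeds around 0.4–0.6 µm/s. The recipe is only lightly tested, so a separate, glycerol-grown GFP-tropomyosin strain is a useful check.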